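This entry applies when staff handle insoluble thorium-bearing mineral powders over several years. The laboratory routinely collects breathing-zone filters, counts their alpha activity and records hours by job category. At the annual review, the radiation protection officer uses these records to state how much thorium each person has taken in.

1. Verify sampler efficiency, job groupings and breathing rates, because air estimates can fall severalfold short.
2. Select long-serving staff, suspected abnormal intakes and doses nearing 5–6 mSv/year for bioassay, since low exposures may be undetectable.
3. Measure 24-hour urinary thorium repeatedly, because samples vary. Subtract unexposed controls' values to remove diet.
4. Divide by ICRP-predicted excretion for 1 Bq/day (Type S, measured particle size, individual duration) to obtain Bq/day independently.
5. Compare with air records for those years. Investigate persistent differences and reassess individually, because no universal correction exists.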